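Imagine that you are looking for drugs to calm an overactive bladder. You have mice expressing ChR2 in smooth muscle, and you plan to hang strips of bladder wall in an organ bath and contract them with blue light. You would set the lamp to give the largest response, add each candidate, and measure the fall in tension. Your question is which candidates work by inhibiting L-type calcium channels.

Before you touch that dial, consider what happens in mouse aorta. There, a few milliwatts per square millimetre gives almost full contraction even when the L-type channels are blocked. The calcium comes from outside the cell, probably through ChR2 itself. So by chasing the biggest response, you can make a good drug disappear from your results.

In aorta from one ChR2(H134R) line, the answer is to stay under about 0.1 mW/mm², usually at 0.05, and live with about a third of maximal force at that setting. For bladder, those numbers are a reason to check. Even mesenteric arteries need around three times as much light as aorta.

Here is how you check. First, contract a strip with KCl and make sure that 1 µM nifedipine nearly wipes out the response. Now you have a reference blocker. Second, measure the 470 nm irradiance where the tissue actually hangs. Third, take matched strips, with and without nifedipine, through seven-minute exposures from about 0.02 to 7 mW/mm², crowding your points below 0.2.

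At each intensity, divide plateau tension with nifedipine by plateau tension without it, and subtract the answer from one. That is your blocked fraction. The highest intensity at which it remains essentially complete, say 95% to begin with, is your ceiling. This is the number on which the whole screen depends.

To work above 0.1, you must also show that intracellular pH stays put, because isolated aortic cells become up to about a quarter of a unit more alkaline after several minutes there. And would tissue without ChR2 warn you of either effect? It would not, since both require the opsin.

Finally, see that your candidates survive blue light, and verify hits by measuring calcium currents, because drugs for other channels can lower tension too. Then let the nifedipine curve set your lamp, and carry nifedipine through the screen as your positive control.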